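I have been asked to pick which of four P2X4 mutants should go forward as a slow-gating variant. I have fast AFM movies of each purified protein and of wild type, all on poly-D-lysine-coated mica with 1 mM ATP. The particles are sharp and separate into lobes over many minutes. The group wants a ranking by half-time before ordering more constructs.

A ranking taken from these movies could reflect how firmly each mutant sticks. Even wild type needs minutes here, although it can rearrange in seconds. Polylysine may restrain subunits or sequester ATP, and I cannot assume it affects all five proteins equally.

I need new movies on a weaker surface. I will treat uncoated mica with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse into calcium-free imaging buffer, and adsorb protein for about 30 minutes. After a gentle rinse, I will add 200 µM caged ATP, record a baseline, and deliver a calibrated flash while scanning at two frames per second.

The particles will wander, so I will locate them in every frame, align them, and average about ten at each time after the flash. Half-times will come from those averages, with anything faster than my frames marked unresolved.

The reason for the slowing is unsettled, so I will check wild type and the leading candidate in supported bilayers, and run UV-only and washout controls, before recommending constructs.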